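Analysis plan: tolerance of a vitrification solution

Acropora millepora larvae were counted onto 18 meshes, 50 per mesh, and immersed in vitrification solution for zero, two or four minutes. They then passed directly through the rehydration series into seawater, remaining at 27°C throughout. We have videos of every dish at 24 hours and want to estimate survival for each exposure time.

Survival will be calculated for each mesh as 100 × S/50, where S is the number of normally shaped larvae swimming directionally. Such counts can mislead after vitrification and warming, when larvae can apparently crack into several small swimmers, and volumes must then be checked against controls. These larvae stayed at 27°C, so they never formed a glass that could crack. Each swimmer will therefore count as one survivor. We will compare each exposure with the zero-minute group, treating meshes as replicates and reporting means with confidence intervals.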